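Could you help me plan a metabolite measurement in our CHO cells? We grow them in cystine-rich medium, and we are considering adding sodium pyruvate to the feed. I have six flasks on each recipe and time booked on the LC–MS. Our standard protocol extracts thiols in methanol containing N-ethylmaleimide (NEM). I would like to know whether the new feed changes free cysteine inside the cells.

Extract in plain 80% methanol. Pyruvate binds cysteine reversibly, and even mild NEM pulls it back out, so capping can completely hide a decrease.

Measure 1DC and 3GC, the irreversible conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate. Match samples by cell volume, divide each peak by its labelled standard, and compare feeds as fold changes. Lower conjugates suggest less free cysteine, provided those triose phosphates and conjugate export hold steady. Evidence for these surrogates is limited, so confirm that they rise with medium cystine in CHO cells.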